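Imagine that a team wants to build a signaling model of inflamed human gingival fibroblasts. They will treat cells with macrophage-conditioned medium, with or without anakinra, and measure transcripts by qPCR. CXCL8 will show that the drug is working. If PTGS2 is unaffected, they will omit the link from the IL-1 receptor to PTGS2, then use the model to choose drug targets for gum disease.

Question 1. Would a large drop in CXCL8 with no change in PTGS2 justify omitting the link?

Answer. No. Blockade of one transcript need not extend to another. In primary human proximal tubular cells exposed to IL-1β, anakinra can suppress IL-1β mRNA some tenfold while Fas induction persists. The favored explanation is that Fas saturates on very little signal. If fibroblasts behave similarly, the model could lose a real link and point to the wrong targets.

Question 2. How should the team choose its anakinra concentration?

Answer. They should titrate recombinant IL-1β while reading PTGS2, and choose enough to induce it fully and at least match the experimental exposure. They should then compare vehicle, antagonist, ligand, and ligand plus antagonist at several nontoxic concentrations, looking for one that holds PTGS2 near its unstimulated level.

Question 3. What goes into the model?

Answer. If such a concentration exists and leaves the response to the medium intact, they have evidence that this response does not require the receptor. If none exists, they should mark the link as undetermined and keep the receptor among their possible targets.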